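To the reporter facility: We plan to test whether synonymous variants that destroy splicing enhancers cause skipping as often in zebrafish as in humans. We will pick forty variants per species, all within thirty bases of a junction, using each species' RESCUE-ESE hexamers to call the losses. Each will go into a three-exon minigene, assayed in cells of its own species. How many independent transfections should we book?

Reply: The number can wait until we have settled the variant selection, because your two samples are admitted by different predictors. When one predictor makes more false calls, its sample is diluted with irrelevant cases, and replication only measures the diluted effect more precisely. Your fish variants may include many that destroy no enhancer. You could then conclude that fish splicing tolerates enhancer loss unusually well.

There is a particular reason to suspect this. About nine-tenths of the zebrafish list is C-rich and A-poor, whereas many verified enhancers are rich in A. The list also favours amino acids that are scarce near zebrafish junctions, even though fish and mammals have very similar trends there. Prediction error is a probable explanation, though some motifs may be real.

Before ordering constructs, tabulate base composition for the shared and species-specific hexamers. Then, without using motifs, calculate the slope of each amino acid's frequency against distance from the junction. Well-represented amino acids should decline with distance, giving a negative rank correlation between representation and slope. Expect the zebrafish list to give a positive one. Test the human list and the shared motifs against the fish slopes, reselect both panels with a set that passes, and keep variants in fish-only motifs as a separate group.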